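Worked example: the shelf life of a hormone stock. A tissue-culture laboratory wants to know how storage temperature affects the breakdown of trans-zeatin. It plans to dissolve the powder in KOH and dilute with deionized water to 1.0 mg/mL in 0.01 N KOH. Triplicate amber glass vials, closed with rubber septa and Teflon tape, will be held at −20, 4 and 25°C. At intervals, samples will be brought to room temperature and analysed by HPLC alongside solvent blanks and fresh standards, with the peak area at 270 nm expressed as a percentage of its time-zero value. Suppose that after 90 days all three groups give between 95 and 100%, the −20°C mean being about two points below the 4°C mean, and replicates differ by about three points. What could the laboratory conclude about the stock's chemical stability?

An unchanged peak area means unchanged zeatin provided that nothing is making up for lost material. One candidate is a product that absorbs at 270 nm and elutes with the parent. Side-chain cleavage would give adenine, which still absorbs but separates readily by reversed-phase HPLC. The cis isomer is more similar, but ordinary methods can resolve it, and there is little to drive isomerisation of that isolated double bond in amber vials. Nor is an N6-substituted adenine expected to hydrolyse quickly in such dilute base at these temperatures. Substantial hidden conversion is therefore unlikely.

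Evaporation could also conceal breakdown by concentrating the stock. To mask a 10% loss, though, the vials would have to lose roughly 5 to 10% of their water, which is implausible with sound septa, particularly in the cold. The fresh standards would reveal any comparable drift in detector response.

The slightly lower frozen value might suggest precipitation or damage as solutes concentrate during freezing. However, a two-point gap lies within the roughly three-point spread among replicates, so it needs no special mechanism. Warming and mixing before sampling should deal with any small amount that has separated.

The laboratory can conclude that trans-zeatin at 1.0 mg/mL in 0.01 N KOH is chemically stable for at least 90 days in these sealed amber vials at −20, 4 and 25°C, with about 95% or more remaining. No effect of temperature has been resolved, and the results do not show that refrigeration is better than freezing. Losses of a few percent remain possible, and there is too little change to estimate a degradation rate or extrapolate a shelf life beyond the period tested.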